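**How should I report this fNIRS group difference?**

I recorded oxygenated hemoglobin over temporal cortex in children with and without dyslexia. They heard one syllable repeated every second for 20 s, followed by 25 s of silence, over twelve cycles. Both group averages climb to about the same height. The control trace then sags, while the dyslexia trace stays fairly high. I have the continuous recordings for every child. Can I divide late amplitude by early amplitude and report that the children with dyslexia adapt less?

**Accepted answer**

Your trace is roughly the sum of twenty overlapping hemodynamic responses, each of which can rise and then undershoot. The opening peak contains little undershoot, whereas later samples carry the negative tails of many syllables. Children with weaker tails will therefore sag less even if their adaptation is identical. Your ratio preserves that difference, because its denominator barely contains the tails.

You can see the tails once the sound stops:

1. Subtract the mean of the four seconds before onset, checking that the trace has settled there.
2. Average each child's transient (about 4–6 s), sustained (12–20 s) and offset (26–30 s) signal. These timings come from fMRI, so confirm them on your pooled trace.
3. Compare groups on each, and on sustained minus transient.
4. Retest the sustained gap among children matched on offset, and fit `sustained ~ group + transient + offset`.

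If the dyslexia group dips less afterward, undershoot could explain your result. A gap that survives matching makes altered adaptation more credible. Both may contribute, and adjustment can remove real effects that share a cause with the undershoot.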